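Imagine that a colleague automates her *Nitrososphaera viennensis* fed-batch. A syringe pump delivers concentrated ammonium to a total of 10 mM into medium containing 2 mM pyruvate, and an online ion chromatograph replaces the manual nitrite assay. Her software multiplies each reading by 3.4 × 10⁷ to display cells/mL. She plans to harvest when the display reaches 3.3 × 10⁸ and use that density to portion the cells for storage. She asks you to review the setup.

The chromatograph still measures only nitrite. With this recipe, cells level off near 2 × 10⁸ per mL from about 6 mM nitrite while the display keeps climbing, so her portions would be roughly 40% short. She should supply pyruvate at the workable ratio of 1 mol per 2 mol of ammonium, here 5 mM, though too little pyruvate is not a proven cause. Above all, she should measure cells late in the run, using DNA calibrated against 16S qPCR at about 3.4 fg per cell, and portion the harvest by that measurement.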